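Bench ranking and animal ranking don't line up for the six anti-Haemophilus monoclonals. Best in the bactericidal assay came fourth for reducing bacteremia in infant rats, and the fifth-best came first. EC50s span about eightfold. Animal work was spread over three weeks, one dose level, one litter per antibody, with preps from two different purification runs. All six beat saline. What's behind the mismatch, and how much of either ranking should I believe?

My best bet is that the animal ranking is mostly noise. With one litter per antibody, you can't separate antibody from litter or that day's challenge, so each effectively has one replicate. Believe that all six probably protect, but not their order. The bench ranking is firmer at its extremes, although EC50s within two- to threefold may be ties.

Prep quality comes next, since aggregates, endotoxin or concentration errors could shift either ranking. Real biology comes third: your dose may be near saturation, and clearance in pups also depends on phagocytosis and antibody exposure, which a bactericidal assay misses.

First, plot the animal results by date, actual inoculum and purification run, looking for clustering. Then check the injected preps by size exclusion and endotoxin assay, repurify any poor ones, and retest all six together against the challenge strain, ideally with infant rat complement.

For the repeat, take the two discordant antibodies and an isotype control, using matched preps. Randomize treatments within each of six or so litters, test your original dose and a five- to tenfold lower one, and analyze log CFU with litter as a block. Measure serum antibody too.

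If the reversal survives that at similar serum levels, trust the rats for choosing a lead, and run an opsonophagocytic assay to look for the reason.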